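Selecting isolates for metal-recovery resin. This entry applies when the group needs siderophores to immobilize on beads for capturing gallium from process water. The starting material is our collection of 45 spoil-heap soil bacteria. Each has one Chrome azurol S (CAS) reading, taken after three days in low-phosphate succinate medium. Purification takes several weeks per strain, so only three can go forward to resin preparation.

A siderophore titer describes a strain in a particular medium, and changing the carbon source can turn an apparent nonproducer into a leading candidate. The existing readings therefore cannot settle which three to purify.

1. Wash rich-medium precultures three times with saline, then transfer them to M9-type medium without added iron. Carried-over iron suppresses production.
2. Grow every isolate separately on 20 mM glucose and on succinate, adding a 5 mM benzoate culture where practical. This step matters most. Succinate can conceal a productive Rhodococcus, glucose can conceal a productive Pseudomonas, and genus alone is an unreliable guide.
3. Try several isolates at full phosphate (about 70 mM) and one-tenth strength, noting biomass and final pH. Retain full phosphate if titers are higher. Reducing it weakens buffering and may leave only about a third of the yield, though this varies by strain.
4. Collect supernatant on days 3, 5, and 9, since production may begin late or decline.
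5. Dilute full-phosphate samples and their blank fivefold with water, and further if outside the linear range. Phosphate interferes with CAS, so verify that diluted medium responds like water. Revert to low phosphate if weak signals vanish.
6. Make desferrioxamine B standards in equally diluted medium so that backgrounds match. Add reagent and read at 630 nm when stable. Convert (blank − sample)/blank through the standard curve and multiply by the dilution factor.
7. Order isolates by their best titer under any condition. These equivalents are approximate, so near values count as ties.
8. Cross-check on CAS agar. A halo with a negative liquid result, or poor liquid growth, requires another medium before exclusion.
9. Try 0.2–1% iron-free casamino acids on the finalists, since this may increase the material available for purification.
10. Measure gallium binding directly before committing to a resin. Even a metal-substituted CAS assay may not predict capture after immobilization.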